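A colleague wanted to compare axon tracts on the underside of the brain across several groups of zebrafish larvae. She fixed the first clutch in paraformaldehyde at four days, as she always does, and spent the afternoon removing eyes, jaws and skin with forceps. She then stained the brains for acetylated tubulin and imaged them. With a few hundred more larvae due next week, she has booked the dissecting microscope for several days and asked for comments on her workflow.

Change the fixative for next week's larvae to 2% trichloroacetic acid (TCA), so that a short collagenase digestion can replace the forceps. Her dissections are sound, but at roughly five minutes each, every hundred brains costs a working day. TCA precipitates proteins without cross-linking them, which probably makes connective tissue easier to digest. She should not count on the same behavior from her paraformaldehyde-fixed leftovers.

She should fix anesthetized larvae overnight at 4°C, making up the TCA in PBST (phosphate-buffered saline, or PBS, with 1% Triton X-100). After several PBST washes, she should rock them in 1 mg/mL collagenase in PBS for 10–20 minutes, washing the enzyme out as soon as they start to break up. Gentle swirling in a dish of PBST then releases whole brains, ready for blocking and staining.

Acetylated tubulin stains well afterward, although some antigens and bright-field detail suffer. Because recovery has not been quantified, she should first count the intact brains from a small batch and confirm that their stained tracts are continuous.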